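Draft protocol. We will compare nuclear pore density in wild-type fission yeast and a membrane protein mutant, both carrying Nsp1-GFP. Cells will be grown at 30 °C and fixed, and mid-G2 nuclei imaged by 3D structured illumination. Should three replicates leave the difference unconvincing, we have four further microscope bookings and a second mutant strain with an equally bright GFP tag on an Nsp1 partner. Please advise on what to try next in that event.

Comments. Bringing in the spare strain would change the means of detection on just one side of the comparison. A reference value is tied to the way it was measured, and once that changes, a gap can open without any change in the thing being counted.

Your reference would be the Nsp1-GFP wild type. Against it, the second mutant might show a convincing defect that came entirely from the marker, or a true defect might be cancelled. Further replicates would simply reproduce the error.

Tagged nucleoporins give reproducibly different pore counts in this yeast, and even equally bright partners can disagree. As the cause is unknown, the direction and size of any offset must be measured. The spare strain is useful once it has its own control:

1. Make a wild type with the same partner tag and fluorophore.
2. Establish its baseline over independent replicates, with the Nsp1-GFP wild type alongside.
3. Image each mutant with its same-marker wild type in every experiment, keeping stage and detection settings constant.
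4. Divide each density by the mean of that matched control.
5. Compare the mutant-to-control ratios between markers to see whether both support an effect.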